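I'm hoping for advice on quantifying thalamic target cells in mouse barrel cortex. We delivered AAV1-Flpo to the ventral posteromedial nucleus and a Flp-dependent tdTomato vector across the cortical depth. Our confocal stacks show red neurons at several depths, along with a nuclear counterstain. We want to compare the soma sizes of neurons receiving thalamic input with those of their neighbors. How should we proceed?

A cortical neuron can turn red because AAV1 crossed a thalamic synapse or because its own axon collected virus in thalamus. Measuring every red cell could therefore mix populations. Projection strength won't tell you the proportions: in rats, AAV1-Flpo at 7 × 10^12 vg/mL in the external globus pallidus appears to activate a striatal reporter mainly in recipients, despite massive traffic the other way. Findings vary between labs, and retrograde labeling could be substantial in your pathway, so test it using layers.

1. Label thalamic axons in separate mice. Expect many terminals in layer 4, with some deeper.
2. In others, inject FluoroGold at the same thalamic site at least four days before perfusion. Expect somata mainly in layer 6.
3. Count each label in equal areas of both layers, staying within the reporter's spread.
4. Calculate layer 4/(layer 4 + layer 6) per mouse.
5. Confirm that a constitutive reporter with the same capsid labels both layers.

A value near FluoroGold's suggests retrograde labeling. A strong shift toward the terminal value supports measuring the cells as putative recipients, although those in layer 6 remain ambiguous.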